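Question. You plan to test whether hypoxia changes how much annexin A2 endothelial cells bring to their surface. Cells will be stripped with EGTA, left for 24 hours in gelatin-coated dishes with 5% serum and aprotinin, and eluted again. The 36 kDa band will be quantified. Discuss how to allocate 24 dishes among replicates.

Model answer. Replication assumes that this band represents the whole pool, yet only one way of losing it is blocked. Wherever two routes reach the same end, the open one keeps working. Plant mutants with defective channels between cells can likewise still spread a silencing RNA, probably through sap and other channels.

Here aprotinin stops plasmin, but a chymotrypsin-like activity, probably from serum, also trims annexin A2 to about 33 kDa. Every replicate would underestimate the pool, and altered cleavage could pass for altered delivery.

I would use 30 µM fresh chymostatin plus 0.66 µM α2-antiplasmin throughout recovery. In each of three independent runs, each oxygen level gets four dishes: both inhibitors, each alone, and neither. I would quantify the doubly protected dishes, after confirming that little signal lies below 36 kDa.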